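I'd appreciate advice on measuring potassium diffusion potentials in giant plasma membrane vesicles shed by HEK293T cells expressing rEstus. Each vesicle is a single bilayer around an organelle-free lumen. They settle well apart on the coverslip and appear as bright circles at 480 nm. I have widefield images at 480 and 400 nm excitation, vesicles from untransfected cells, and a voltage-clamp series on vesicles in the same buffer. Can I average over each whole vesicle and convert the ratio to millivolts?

Yes, averaging over each vesicle is appropriate. That approach goes wrong in intact cells when sensor in compartments such as endosomes or Golgi adds 400 nm fluorescence unrelated to surface voltage, biasing the answer toward depolarization. Your vesicles have one bilayer and no organelles. Sensor light in the middle of the disk comes from the same membrane above and below focus, and it reports the same potential.

Leave out the opening second of exposure while the sensor photoswitches. Draw one filled region per vesicle and apply it at both wavelengths. Estimate backgrounds using your untransfected preparation, paying most attention to the dim 400 nm channel, and calculate R = (mean F480 − background480)/(mean F400 − background400).

Use filled regions and the same optics for the clamped vesicles, and fit them with R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Each unknown then follows from V = Vhalf − k·ln[ΔR/(Rmax − R) − 1]. Make sure that curves from separate vesicles agree, and treat estimates close to either saturation limit as uncertain.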